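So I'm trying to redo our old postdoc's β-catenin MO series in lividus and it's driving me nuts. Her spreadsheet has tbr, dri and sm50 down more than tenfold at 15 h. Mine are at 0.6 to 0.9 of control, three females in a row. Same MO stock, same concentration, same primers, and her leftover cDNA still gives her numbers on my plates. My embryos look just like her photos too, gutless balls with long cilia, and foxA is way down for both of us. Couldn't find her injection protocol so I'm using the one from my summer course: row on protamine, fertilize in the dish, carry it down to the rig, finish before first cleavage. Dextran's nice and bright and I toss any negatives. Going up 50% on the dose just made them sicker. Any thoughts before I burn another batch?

My best bet is that she injected unfertilized eggs, as is common in lividus, and you're getting the MO in too late. Fertilization triggers a burst of β-catenin translation, and the MO can't remove protein made while you carry the dish down and inject. In lividus, about 20 minutes' worth is enough to switch on tbr, dri and sm50 at near control levels. Endoderm needs hours of production, so you'd still lose foxA and the gut, and extra MO wouldn't help.

Go back to the original dose and fertilize at the rig. Dejelly and row the eggs, inject, then add freshly diluted sperm. Row only what you can inject in about ten minutes, since eggs fertilize poorly after sitting on protamine. Keep only dextran-positive embryos that cleave normally, because pricking can activate eggs.

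To test it, split one female's eggs and inject before fertilization, within ten minutes after, and at your usual delay, with control MO alongside. Run tbr, dri, sm50 and foxA at 15 h. If timing is responsible, foxA will fall in all three groups while the skeletogenic genes escape at your usual delay, and possibly even at ten minutes. Expect all three to look alike, since the spared tbr cells tend to stay in the epithelium instead of ingressing. Beforehand, message her if you can.

If early injection doesn't restore her numbers, check staging next. Your 15 h may differ from hers, so match her temperature (probably 18 °C) and compare your control Cts, normalized to the reference gene, with her control cDNA. A weakened stock is less likely given your dose result, but heat it at 65 °C for ten minutes before loading anyway.

Your fallback is cadherin intracellular domain mRNA, also injected before fertilization, which sequesters β-catenin protein that has already been made.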